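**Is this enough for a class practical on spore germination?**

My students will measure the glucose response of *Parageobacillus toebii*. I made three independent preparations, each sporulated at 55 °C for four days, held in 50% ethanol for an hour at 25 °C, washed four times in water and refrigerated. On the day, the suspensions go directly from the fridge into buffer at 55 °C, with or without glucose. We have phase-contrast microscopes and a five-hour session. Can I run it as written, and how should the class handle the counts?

**Best answer:** You can run it as written. Ethanol-cleaned spores of *Parageobacillus* and *Geobacillus* run into trouble when they are subsequently heat activated at 100 °C for 30 minutes, which can leave hardly any responding to sugar. Yours pass directly from the fridge to the assay, so that sequence never occurs. The ethanol has supplied the activation, and 55 °C is simply the normal incubation temperature.

Here is how I would organize the session.

1. Assign each group one preparation, making sure that all three get used. This lets the class see variation between preparations as well as between observers.

2. Have each group set up two tubes with equal amounts of spores, one with 100 mM glucose in buffer and the other with plain buffer.

3. Take a sample from both immediately, and leave the tubes at 55 °C. Do this at the very beginning, so that there is time to count the second samples four hours later.

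4. For each sample, have students classify 100 to 150 spores as bright, grey or dark. The germinated fraction, p, is the number of grey plus dark spores divided by the total, n. Agree on what grey looks like beforehand so that everyone scores alike.

5. Ask for a standard error with every fraction, using √[p(1−p)/n]. Students should write "below quantification" for values under roughly 5%.

6. Compare the change in the glucose tube with the change in its partner. A clearly larger increase with glucose, repeated across preparations, shows that the sugar triggered germination.

As with any practical, rehearse it once, because strains differ in what they respond to. If the spores stay bright, spreading some on rich agar will show whether they can still form colonies. Your preparation needs no additional step.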